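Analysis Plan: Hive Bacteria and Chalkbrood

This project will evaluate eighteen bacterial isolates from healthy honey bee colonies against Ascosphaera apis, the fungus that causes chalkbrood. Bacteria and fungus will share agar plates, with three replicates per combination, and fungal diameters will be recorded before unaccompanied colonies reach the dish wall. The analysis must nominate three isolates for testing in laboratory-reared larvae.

Sorting by percentage inhibition is the natural first analysis, but it could discard bacteria that kill mycelium after it has spread. We will therefore also replate uniform fungal plugs from all dishes and report 100 × treated regrowth/untreated regrowth, flagging bacterial carryover. Two fungal strains will be scored separately, because lethality may not extend to both. An inactive bacterium will establish the inhibition caused by sharing a plate. Isolates that largely prevent regrowth of either strain and exceed that baseline against the other take priority. One strong reversible inhibitor will also advance, since killing may not predict larval protection.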